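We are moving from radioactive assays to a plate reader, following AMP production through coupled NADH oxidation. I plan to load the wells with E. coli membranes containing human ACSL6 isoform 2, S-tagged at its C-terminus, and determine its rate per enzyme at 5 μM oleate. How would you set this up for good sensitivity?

Start by switching to an N-terminal hexahistidine tag and an unmodified C-terminus. Whatever the detector, expect your planned fusion to be roughly tenfold less active than that version in these membranes. Whether the position or the S-tag itself does the damage remains open.

Results vary by lab, so plate both beside untagged enzyme, each expressed separately. Subtract empty-vector slopes and divide by ACSL amount, measured with one anti-ACSL antibody. Keep a tagged form only if it matches a clearly active untagged control. Otherwise, run the assay with untagged enzyme.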